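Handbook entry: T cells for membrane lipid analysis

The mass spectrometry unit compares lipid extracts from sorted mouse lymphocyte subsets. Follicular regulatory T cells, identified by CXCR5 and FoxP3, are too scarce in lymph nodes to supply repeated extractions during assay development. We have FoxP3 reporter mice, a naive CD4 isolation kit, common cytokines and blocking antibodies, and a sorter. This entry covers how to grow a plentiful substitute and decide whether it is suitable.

1. Coat flat-bottom 96-well plates with anti-CD3 and anti-CD28, each at 2 µg/mL, to activate the cells.
2. Dispense 4×10⁴ naive CD4 cells per well in 200 µL complete RPMI. For more material, fill more wells, because crowding probably changes how much IL-2 accumulates.
3. Include TGF-β, anti-IFN-γ and anti-IL-4 from the outset. Titrate from 5 ng/mL TGF-β and 10 µg/mL of each antibody. TGF-β switches on both markers, but if it arrives a day late you get FoxP3 with hardly any CXCR5.
4. Add nothing else. This is the decisive step, since the IL-2 that the cells secrete maintains FoxP3 and still allows CXCR5. Supplementing it favours ordinary Tregs, and neutralising it costs FoxP3. IL-6 with IL-21 strips away culture-induced FoxP3, even after a separate Treg induction. Tregs taken from immunised mice withstand that pair alongside TGF-β, but they are a different starting material.
5. On the first run, prepare wells without TGF-β, with extra IL-2, and with IL-6 plus IL-21. These show where the gates belong.
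6. Leave the cells in their original wells and sort on day 3.5, when about two-fifths or more should carry both markers. FoxP3 comes up first, so an earlier harvest gives mainly single-positives.
7. Inspect the leftover populations. Too many FoxP3-only cells point to surplus IL-2 or delayed TGF-β, while too many CXCR5-only cells point to an IL-2 shortage.
8. Fix a separate aliquot and stain for FoxP3, since reporter signal can persist after the protein has gone. Look for high Bcl6 and PD-1, low CD25, and expression of GITR and c-Maf. Confirm that live sorted cells suppress Tfh-driven IgG1 switching.
9. Run freshly isolated Tfr cells alongside your extracts. Matching markers and function do not guarantee matching lipids. The expected yield also comes from a single laboratory, so establish your own before booking instrument time.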